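Can an experiment take away exactly one thing? Microbiologists who chelate calcium to deny spores a germination cue also deny them the traces probably needed as a cofactor. The spores stay dormant, and the cue appears more necessary than it is.

Protein engineers who replace GFP's lysines to block its degradation get a protein that accumulates badly, perhaps because it folds badly. Its lack of visible aggregates then misleads them about stalled proteins. In each case, the thing removed was also sustaining the assay.

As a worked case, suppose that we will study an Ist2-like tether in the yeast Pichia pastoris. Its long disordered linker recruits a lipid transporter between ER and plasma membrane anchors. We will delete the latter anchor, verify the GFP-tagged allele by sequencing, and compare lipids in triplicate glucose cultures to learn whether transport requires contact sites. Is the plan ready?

Nothing in it tests what the deletion is meant to preserve. The anchor, like the calcium or the lysines, may have a supporting role, here in keeping the tether functional. A lipid defect would then overstate the need for contact sites.

Baker's yeast gives grounds for suspicion. Its Ist2 can mislocalize and seem to aggregate once the plasma membrane end is gone, and recovers with a replacement anchor there. The linker appears to depend on both attachments, though findings are inconsistent across laboratories and may not extend to Pichia.

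Add a microscopy pilot before extracting lipids. Compare independent transformants with the full-length protein and an ER marker, and proceed if the truncation outlines the nucleus and recruits the transporter. If it is persistently faint or forms stray puncta, transplant only the binding region, with a spacer, onto a well-behaved ER protein. That design has yet to be tested, so hold it to the same two criteria.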